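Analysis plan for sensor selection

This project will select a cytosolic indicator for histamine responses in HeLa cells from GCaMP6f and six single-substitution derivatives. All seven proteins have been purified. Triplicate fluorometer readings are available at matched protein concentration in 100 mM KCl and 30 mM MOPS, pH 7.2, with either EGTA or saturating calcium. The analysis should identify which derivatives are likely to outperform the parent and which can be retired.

Each existing fold change arises from dividing a bright signal by a small baseline recorded without magnesium. In cytosol, Mg²⁺ binds calmodulin and can increase that baseline severalfold with no change at saturation. Because a lone substitution can strengthen or weaken this effect considerably, no derivative will be retired on the present readings.

We will measure both calcium states with and without 1 mM free Mg²⁺, accounting for chelation. The primary ranking will use R = Fsaturated/Fcalcium-free with magnesium. We will also report the factor by which magnesium raises each baseline, and test the ranking at 0.5 and 2 mM.

Titrations in magnesium will supply Kd and the Hill coefficient n. Activation at resting calcium c will be estimated as θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ as R/[1 + (R − 1)θ] − 1, expressed relative to the parent. Saturated brightness will be assessed separately.

Support for these predictions is limited to a few related sensors, so final selection will require parallel HeLa recordings with ionomycin and histamine.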